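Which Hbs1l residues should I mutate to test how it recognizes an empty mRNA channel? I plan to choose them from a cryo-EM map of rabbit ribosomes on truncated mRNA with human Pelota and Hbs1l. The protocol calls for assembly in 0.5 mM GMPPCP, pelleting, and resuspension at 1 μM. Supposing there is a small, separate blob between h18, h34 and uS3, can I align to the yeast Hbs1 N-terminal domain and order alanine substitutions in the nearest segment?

Hold the order, because that blob may contain no Hbs1l at all. In maps of this mammalian complex, the yeast contact is absent and the N-terminal extension is invisible, although the other Hbs1l domains resolve well. Meanwhile, density resembling GMPPCP can turn up exactly where you describe, even after resuspension at 1 μM, though the support for this is only anecdotal.

Go through your protocol and write down every reagent's peak concentration. GMPPCP looks negligible in the final buffer, but at 0.5 mM it is a serious candidate. Account for Pelota's β3′-β4′ loop in the channel, then fit GMPPCP into what remains. If you already have an empty-channel map made without it, with the same factors bound, compare the two at equal resolution. Weaker density there would point to your reagent, while unchanged density would send you to other candidates.

If the nucleotide fits and nothing contradicts it, describe the blob as a probable reconstitution artifact and design no mutants around it. Choose your residues from interfaces where you can actually trace the Hbs1l chain.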